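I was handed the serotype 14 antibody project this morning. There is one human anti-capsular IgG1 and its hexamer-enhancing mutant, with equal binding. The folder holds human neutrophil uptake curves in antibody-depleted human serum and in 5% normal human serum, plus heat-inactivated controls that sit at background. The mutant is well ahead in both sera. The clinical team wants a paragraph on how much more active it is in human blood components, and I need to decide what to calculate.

The standard move is to quote the advantage in human serum, which can mislead when someone uses it to plan mouse protection. A parent that barely works with human complement may do well with mouse complement, shrinking the mutant's lead. My readers are asking about human activity, though, so these sera match their question and mouse serum would not help answer it. I will divide the parent concentration by the mutant concentration giving equal uptake within each serum, state a lower bound wherever the parent falls short, and write the paragraph.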